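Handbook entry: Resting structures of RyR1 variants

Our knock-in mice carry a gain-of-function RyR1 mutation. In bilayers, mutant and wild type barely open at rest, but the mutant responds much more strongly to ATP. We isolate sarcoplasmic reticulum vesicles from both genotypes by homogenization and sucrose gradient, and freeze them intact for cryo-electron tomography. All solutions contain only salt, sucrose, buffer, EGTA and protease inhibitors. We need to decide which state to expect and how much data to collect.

Expect mostly closed channels in both samples.

1. Review what the protein has touched. CHAPS with lipid can favor opening enough to leave a sensitized mutant mostly open without agonists, even while wild type stays closed. These receptors never meet detergent or leave their membrane, so that concern does not apply, and the resting recordings are the appropriate guide.

2. Budget for one dominant closed class. Divide the particles required by the usable particles per tomogram, and add the usual margin. There is no reason to book extra sessions to recover a rare closed state.

3. Freeze and process both genotypes alike. Matching buffer, grid support and averaging procedure keeps handling differences from being mistaken for mutation effects.

4. Inspect the inner helices and gate where resolution permits. The cytosolic shell can shift without reporting the state of the pore, so leave the state unassigned if the pore is unresolved.

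5. Compare the closed averages directly. With both in the same gating state, reproducible differences are candidates for effects of the mutation.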